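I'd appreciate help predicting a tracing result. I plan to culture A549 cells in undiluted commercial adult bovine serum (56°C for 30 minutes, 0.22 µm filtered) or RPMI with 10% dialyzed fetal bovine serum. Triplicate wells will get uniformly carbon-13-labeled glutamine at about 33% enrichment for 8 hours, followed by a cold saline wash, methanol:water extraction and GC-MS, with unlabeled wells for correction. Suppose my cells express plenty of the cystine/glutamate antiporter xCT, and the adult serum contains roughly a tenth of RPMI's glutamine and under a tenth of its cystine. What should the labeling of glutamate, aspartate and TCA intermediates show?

Let's start with the label in the medium, where a third of the glutamine is M+5, provided we count the serum's own glutamine when spiking. Could the smaller supply run out? At roughly 200 µM, we have about 400 nmol in 2 mL, and a few hundred thousand cells might use roughly 100 nmol in eight hours. Depletion would matter mainly with dense cultures or small volumes.

Inside the cell, the tracer mixes with unlabeled glutamine from synthesis and protein breakdown, so we normalize to intracellular glutamine enrichment. Some goes into protein, while glutaminase and amide transfer reactions make M+5 glutamate. Here we reach a fork, because glutamate can become α-ketoglutarate or leave through xCT in exchange for cystine. In RPMI, abundant cystine drives export, and glutamine continually refills the pool. With little cystine, that pull weakens and unlabeled sources contribute a larger share. Carbon continuing around the cycle loses CO2, giving M+4 succinate, fumarate, malate, aspartate and citrate. Our wash discards exported glutamate, while extraction losses affect labeled and unlabeled forms alike, preserving the fractions.

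Could substances released during clotting, or peculiar to cattle, change this? They could influence metabolism, but would have to stimulate glutamine use strongly to offset tenfold reductions in both cystine and glutamine. Nothing here suggests that. They bear more on extrapolation to human blood than on this comparison.

We should therefore see clearly lower labeling in adult serum, with M+5 glutamate and α-ketoglutarate falling together with M+4 aspartate and TCA intermediates. As a rough estimate, M+5 glutamate might be 20% in RPMI and 10% in serum, or 0.6 and 0.3 after normalization, with downstream fractions somewhat lower. Low cystine is the likeliest main driver, so restoring it to RPMI levels in serum should recover much of the labeling.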